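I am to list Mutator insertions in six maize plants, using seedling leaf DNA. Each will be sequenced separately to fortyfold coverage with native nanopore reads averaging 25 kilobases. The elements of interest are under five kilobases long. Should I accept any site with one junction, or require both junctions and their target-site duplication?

Demanding two pieces of evidence makes me pause, because a method that recovers sequences unequally can erase one of them. A variant under a primer, for instance, can hide one gene copy in every repeat of a copy-number assay. In transposon-anchored PCR, real insertions often show just one end, probably because the junctions amplify and align differently. There I would accept either end and rely on independently sampled row and column pools.

But that loss needs the junctions to be recovered as separate products. My DNA will never be amplified, and the reads are far longer than the elements. Many molecules will carry the left flank, the entire insertion and the right flank together.

I will therefore take the second option. I will collect spanning reads, build a consensus for each site, and require both junctions with their nine-base duplication.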